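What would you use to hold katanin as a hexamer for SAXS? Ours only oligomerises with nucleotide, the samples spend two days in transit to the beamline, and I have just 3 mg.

For the protein you already have, I'd use 2 mM AMP-PNP with 5 mM magnesium chloride, provided a small test confirms hexamers. Active katanin would exhaust ATP in transit, and ATPγS may also be hydrolysed over two days.

1. Spend about 0.3 mg on analytical gel filtration, ideally with MALS, comparing fresh material with a mock shipment. Keep nucleotide in the running buffer. A reasonable base is 20 mM HEPES at pH 7.5, your usual salt, 1 mM TCEP and 3% glycerol.
2. If it survives thawing, ship flash-frozen aliquots on dry ice and add fresh nucleotide at the beamline. Otherwise, send it at 4 °C with AMP-PNP.
3. Request SEC-SAXS to separate hexamers from aggregates and smaller species. Injections of 50 µL at 5 to 8 mg/mL cost only 0.25 to 0.4 mg each, and a small column keeps 0.5 to 1 mM AMP-PNP in the buffer affordable. For batch measurements, send exactly matched buffer, since nucleotide mismatch spoils subtraction.

If AMP-PNP gives incomplete assembly, try ADP with aluminium or beryllium fluoride. If you can make more protein, the Walker B glutamate-to-glutamine mutant with 1 to 2 mM ATP is the best established route to katanin hexamers. Add fresh ATP before measuring, because even residual turnover matters over two days.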